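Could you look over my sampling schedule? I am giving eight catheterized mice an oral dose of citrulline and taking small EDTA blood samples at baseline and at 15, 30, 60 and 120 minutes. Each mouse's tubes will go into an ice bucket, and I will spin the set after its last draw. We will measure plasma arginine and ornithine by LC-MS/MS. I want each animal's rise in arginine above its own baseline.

Spin each tube as you draw it, then remove and quick-freeze the plasma for storage at −80°C. Put a microcentrifuge beside the cages and recruit a helper.

Your baselines would otherwise wait two hours. In iced mouse blood, that can leave arginine under 20 µM and ornithine over 150 µM, probably through arginase. Your final samples would barely wait, so handling alone could create an apparent rise. Clean catheter draws are no guarantee.

The evidence is preliminary, so check any unavoidable hold against an immediately spun portion of the same blood.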